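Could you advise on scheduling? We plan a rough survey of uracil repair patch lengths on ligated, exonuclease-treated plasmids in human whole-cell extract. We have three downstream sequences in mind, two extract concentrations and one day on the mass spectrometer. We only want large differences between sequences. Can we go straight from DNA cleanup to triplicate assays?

Yes, unsealed molecules would be the usual concern, but your exonuclease step removes them.

Your design does resemble one in which the substrate's construction shapes the answer. Ligation leaves circles relaxed, and in frog egg extract that conceals most patches above two nucleotides, probably by affecting how proteins assemble. To mislead you, though, the extract would have to respond strongly to topology. Human whole-cell extract responds only modestly, on the limited evidence available, and you are looking for large differences.

Go ahead with the plasmids as prepared. Three sequences at two concentrations in triplicate make eighteen reactions. Put every condition in each replicate run, allow time for complete repair, and report the results by sequence and concentration, describing the substrate as relaxed plasmid.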